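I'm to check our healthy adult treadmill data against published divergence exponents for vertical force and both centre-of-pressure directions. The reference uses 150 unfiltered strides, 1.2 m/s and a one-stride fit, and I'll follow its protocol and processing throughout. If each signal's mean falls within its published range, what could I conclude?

Most people would worry about walking speed, but ours will match.

What catches my eye is a single setting for three different signals, since shared conditions can shortchange whatever they suit least. New RNA-making enzymes that prefer acid, for instance, look feeble in the standard enzyme's alkaline buffer. In gait, the rapid divergence lasts about 0.5–0.75 stride for vertical force, 1.5–2 for mediolateral pressure position and longer for anteroposterior, so one stride captures different parts of each.

That would matter if I were ranking the signals. But each will be compared with its own published counterpart, and that calls for the published window. Changing it would change the quantity.

I'll fit zero to one stride for all three and tabulate each beside its reference. If they fall in range, I can conclude that our one-stride exponents are consistent with the published ones.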